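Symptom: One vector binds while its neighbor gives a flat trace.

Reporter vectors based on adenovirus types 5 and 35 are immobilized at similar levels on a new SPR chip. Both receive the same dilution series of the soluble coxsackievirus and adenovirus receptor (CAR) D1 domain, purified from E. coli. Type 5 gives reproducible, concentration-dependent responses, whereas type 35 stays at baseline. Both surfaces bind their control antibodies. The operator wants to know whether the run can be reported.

Rejecting this run as a reagent artifact would discard an expected result, since type 35 uses CD46 as its receptor. Type-dependent interference is a concern when injecting plasma-derived factor X, which may contain active Xa and calls for GGACK treatment (125 µM, 30 minutes on ice) and dialysis. Bacterially expressed CAR brings no Xa, so that treatment would accomplish nothing here. Subtract the reference and blanks, fit the type 5 curves normally, and report no detectable type 35 binding over the tested range.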